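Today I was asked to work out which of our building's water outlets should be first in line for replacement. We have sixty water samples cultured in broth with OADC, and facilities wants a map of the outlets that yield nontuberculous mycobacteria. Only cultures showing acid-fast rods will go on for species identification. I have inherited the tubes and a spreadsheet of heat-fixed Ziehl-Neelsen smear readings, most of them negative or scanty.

My map will miss colonized outlets if their bacilli washed off during staining. Heat alone lets much of a broth smear go, even with albumin present, so I need fresh slides first.

I will air-dry thin smears, heat them at 65°C for 2 hours, and leave them uncovered, facing the closed cabinet's germicidal lamp, for at least 4 hours. The UV-C turns the OADC's albumin into an adhesive. Since lamps vary and UV can weaken staining, I will compare counts with paper-shielded duplicates, including sparse cultures, before mapping anything.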